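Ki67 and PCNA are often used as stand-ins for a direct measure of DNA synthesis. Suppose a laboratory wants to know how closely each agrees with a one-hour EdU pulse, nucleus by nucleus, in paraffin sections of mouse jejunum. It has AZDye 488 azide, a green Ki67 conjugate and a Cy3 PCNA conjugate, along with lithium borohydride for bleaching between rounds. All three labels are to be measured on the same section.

The natural first attempt is to click and image EdU, bleach, and then apply both antibodies as though the slide were blank. In this material, however, the clicked AZDye 488 remains bright after two 15-minute treatments with 1 mg/mL lithium borohydride. The supposed Ki67 image then includes the very reference against which Ki67 is being judged.

The error is easy to miss because EdU-labeled cells are expected to express Ki67. Even a failed antibody could appear to detect them, while PCNA in Cy3 would receive no such help. How many calls change depends on the strength of the Ki67 stain relative to the residue, the acquisition settings and the threshold.

The standard solution is to give up green for every round after the click and obtain Ki67 in another color. When the green conjugate must be used, the work proceeds in a different order.

1. Stain Ki67 and PCNA on the unclicked section and image them with a nuclear counterstain. EdU contributes no fluorescence at this stage.
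2. Bleach with 1 mg/mL lithium borohydride for 15 minutes, and wash.
3. Revisit the same fields at both the Ki67 and the intended EdU settings, and establish that the green signal has gone. A strong green antibody stain cannot be assumed to clear, and any remainder could be counted as EdU. If it is visible, repeat with fresh reagent and inspect again.
4. Click EdU and image it. The reaction still proceeds in tissue exposed to borohydride.
5. Register the images. For each antibody, calculate the fraction of EdU-positive nuclei that it marks and the fraction of its positive nuclei that contain EdU.

With the reagents it has, this laboratory should record both antibodies in the first round and leave the click for the second.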